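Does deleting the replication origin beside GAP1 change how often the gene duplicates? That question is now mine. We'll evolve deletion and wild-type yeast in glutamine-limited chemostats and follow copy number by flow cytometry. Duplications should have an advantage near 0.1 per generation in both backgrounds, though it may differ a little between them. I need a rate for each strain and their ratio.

Both rates should come from an explicit chemostat model. Wright–Fisher gives GAP1 rates about four times higher, although both models match the early sweep and agree on s. In chemostat simulations, where the answer is known, Wright–Fisher is the one that errs. If that error reflects mistiming from omitted generational overlap and nutrient dependence, it could vary between my strains, so I won't count on it cancelling in the ratio.

For each background I'll include ancestral, duplicated and other beneficial genotypes. Growth on glutamine S is gᵢ = rᵢS/(S + k), with maximum rᵢ and half-saturation k. Cell densities obey dxᵢ/dt = xᵢ(gᵢ − D), while dS/dt = D(S₀ − S) − Σxᵢgᵢ/Y, using our dilution rate D, feed S₀ and yield Y. Divisions, washouts and mutations become Poisson draws over small time increments.

Simulation-based inference will give each strain its own s and duplication rate. I'll judge the origin's effect from the posterior ratio of those chemostat-model rates, checking whether its interval excludes one.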